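When does getting the same answer twice prove very little? Vaccine researchers can retest stored rabbit antibodies and recover their original potency, while fresh rabbits given the same vaccine yield a different figure. Nobody knows why. The retest checks the measurement, but keeps the very animals whose individuality is at issue.

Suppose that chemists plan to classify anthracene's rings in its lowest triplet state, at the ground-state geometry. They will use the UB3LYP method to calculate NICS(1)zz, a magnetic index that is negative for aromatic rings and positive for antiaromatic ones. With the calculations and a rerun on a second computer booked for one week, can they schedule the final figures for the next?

Their rerun is the stored sample over again: it keeps the influential ingredient, here the approximation, and so cannot reveal its effect. UB3LYP happens to push this index about 10–30 ppm too high in such small triplets, compared with CASSCF, a method that mixes many electron arrangements. The reason is unsettled, and passing the customary spin check doesn't help. Both computers would make nonaromatic outer rings look antiaromatic.

Fresh, concurrent animals solve the vaccine problem, but a fresh calculation helps only if the method changes. Before drawing figures, the chemists should book CASSCF shielding calculations with all fourteen π electrons and orbitals active. If that costs too much, they should add the cheap UHF method, which generally leans the other way, keeping geometry and basis unchanged. Matching labels can stand, while modest values on opposite sides of zero should both be published, marked "probably nonaromatic".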